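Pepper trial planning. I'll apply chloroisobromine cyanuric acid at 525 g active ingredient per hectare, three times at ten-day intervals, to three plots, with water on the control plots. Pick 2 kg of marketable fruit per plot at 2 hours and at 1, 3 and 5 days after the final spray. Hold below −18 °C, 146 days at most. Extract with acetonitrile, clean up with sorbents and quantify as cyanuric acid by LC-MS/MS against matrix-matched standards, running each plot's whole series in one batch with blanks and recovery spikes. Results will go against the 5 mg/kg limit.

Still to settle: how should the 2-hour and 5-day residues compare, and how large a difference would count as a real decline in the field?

The 2-hour residue should be higher than the 5-day residue. As a rough guide, a drop of 40–50% or more, seen in all three plots, would count as a real decline, while 10–20% would be hard to separate from scatter.

The first sample carries the fresh deposit, which weathering and fruit growth then reduce. Conversion of the parent to cyanuric acid does not itself register as loss, because that is the compound measured. Assuming roughly 15–20% combined sampling and analytical variation per result, three plots can resolve only a fairly large change. For the actual test, calculate each plot's log ratio of day 5 to 2 hours and check that the 95% confidence interval excludes zero.

Could 146 days in the freezer create the difference? That is very unlikely, since cyanuric acid is stable and each series is analysed together, leaving only five days' difference in storage. Any proportional loss would be almost equally shared. A consistent drop can be read as field dissipation, with each time point compared against 5 mg/kg.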